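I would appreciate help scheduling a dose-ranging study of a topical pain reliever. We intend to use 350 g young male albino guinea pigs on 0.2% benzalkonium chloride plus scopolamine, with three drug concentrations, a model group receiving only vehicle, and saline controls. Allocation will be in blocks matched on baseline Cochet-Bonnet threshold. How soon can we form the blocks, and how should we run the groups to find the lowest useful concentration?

Form your blocks from day 21 thresholds. Hands-on experience is that these corneas become swollen, sometimes ulcerated and nearly numb around day 10, so earlier blocks could match animals on lost sensation. Under unchanged dosing, the swelling and ulcers mostly clear and hypersensitivity is present by day 21.

Set up veterinary monitoring and humane endpoints first, since the injury is severe. Give the inducing drops in both eyes three times daily and 0.5 mg of scopolamine hydrobromide subcutaneously four times daily, continuing through the numbness as welfare permits. Randomize within blocks once ulcers have largely healed and animals blink at longer filaments than saline controls do.

Give drug or vehicle on days 22 through 35 and keep inducing. This timetable works, though other start days and withdrawal of induction have not been tested against it.

Sensitivity tends to climb further, so compare each concentration with the concurrent vehicle group. Because injury also dulls the cornea, choose the lowest concentration that reduces sensitivity without worsening the surface or nerves.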